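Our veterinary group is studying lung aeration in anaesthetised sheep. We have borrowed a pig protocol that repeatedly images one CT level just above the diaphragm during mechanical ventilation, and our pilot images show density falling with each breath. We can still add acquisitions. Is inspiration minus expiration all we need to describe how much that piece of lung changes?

You also need to know what moves into the image. In pigs, lung at this level is denser towards the hila by approximately 3 HU/mm. Inspiration draws that tissue caudally into the plane, making the observed fall conservative. Results differ among labs even for pigs, so establish the gradient in your sheep before borrowing that conclusion.

Record three neighbouring slices simultaneously while ventilating, and exclude large vessels and bronchi uniformly. The slope of inspiratory mean density against position gives g, positive for denser tissue cranially. Add volume scans at both ends of the breath for each PEEP, register them deformably, and verify the alignment. These give d, the slice's mean caudal shift, which you should also examine from ventral to dorsal.

Your estimate is then tissue change = observed change − g × d. A positive g means the tissue's fall exceeds what you saw, while a flat gradient means little bias. The correction is unvalidated, so check it against tracked-tissue and fixed-plane changes in those volumes.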